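A test that needs something beyond the activity you care about will miss positives lacking that extra. Neuroscientists often judge activation by staining for c-fos. In mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding without detectably raising it. Nobody knows why, but a different marker, phosphorylated CREB, reveals the response. One absent consequence needn't mean inactivity.

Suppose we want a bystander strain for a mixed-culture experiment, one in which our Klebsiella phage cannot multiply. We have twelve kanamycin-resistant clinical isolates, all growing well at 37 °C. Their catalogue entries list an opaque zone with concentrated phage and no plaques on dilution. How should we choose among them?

Those entries also rest on a downstream sign, and whatever stops short of such a sign looks inactive. Progeny production is our working receptor, and the plaque is our c-fos. Here we know the extra demand: infection must spread through agar before the lawn matures. Trust the catalogue, and our bystander might be making phage.

A zone without plaques leaves host status unresolved. So infect each candidate in exponential-phase broth at 0.1 phage per cell, alongside a cell-free control. Titrate on the propagation strain at the start and, after removing cells, at 24 hours. Do this in duplicate, twice, and choose an isolate showing no rise beyond titration error.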